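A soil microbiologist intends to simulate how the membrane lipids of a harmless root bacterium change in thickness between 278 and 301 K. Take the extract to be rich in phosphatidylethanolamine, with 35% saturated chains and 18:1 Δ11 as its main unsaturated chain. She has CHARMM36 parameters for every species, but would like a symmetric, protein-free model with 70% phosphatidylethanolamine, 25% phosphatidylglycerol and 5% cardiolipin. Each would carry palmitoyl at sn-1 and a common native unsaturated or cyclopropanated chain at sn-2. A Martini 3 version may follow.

**1. Does her model have the extract's share of saturated chains, and what should she change?**

It does not. The share is Σxᵢnᵢ/ΣxᵢNᵢ, where xᵢ is each lipid's mole fraction, nᵢ its saturated chains and Nᵢ its total chains. Cardiolipin has four chains and two sn-1 positions, so her design gives (0.70 + 0.25 + 0.10)/2.10 = 50%. That much saturation can partly gel a cold bilayer rich in phosphatidylethanolamine, which would swamp the gradual thickness change she wants to measure.

This is the most important thing to correct. Removing palmitoyl from the phosphatidylglycerol and leaving one on cardiolipin gives (0.70 + 0.05)/2.10, or about 36%. A lipid with no saturated chain is acceptable. She should fill the freed positions so that the unsaturated and cyclopropanated shares, calculated the same way, approach those of her extract.

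**2. With saturation matched and every chain native, can she assume that the structure is right?**

No, she needs to test it. In some simulated bacterial bilayers, keeping only the dominant chains leaves a smaller area, a slightly greater thickness and more ordered tails, especially in the cold. Results are not uniform between labs, and the effect isn't established for her extract.

She should run independent replicates of the full mixture and the corrected three-lipid mixture at 278 K, her coldest condition, with identical settings. She then compares area per lipid, thickness and tail order, judging the differences against the spread among replicates. If they agree, she keeps the native chains.

**3. What should she do if the three-lipid bilayer is too ordered?**

The first thing to try is non-native 18:1 Δ9 in place of Δ11. A double bond at position 9 packs chains less tightly and leaves the saturated share unchanged. She should then repeat the comparison. Any Martini 3 version needs its own comparison, starting from native chains, since the swap can overshoot there and make a bilayer too thin and disordered. In each force field, she should accept Δ9 only if the properties she needs match, and otherwise simulate the full mixture.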